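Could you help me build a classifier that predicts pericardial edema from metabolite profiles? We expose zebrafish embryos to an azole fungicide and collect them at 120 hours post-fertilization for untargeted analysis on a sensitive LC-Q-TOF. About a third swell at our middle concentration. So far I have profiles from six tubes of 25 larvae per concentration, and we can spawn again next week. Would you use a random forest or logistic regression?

Use next week's spawn to get suitable training data first. Edema belongs to an individual, but your profiles blend swollen and normal fish, so either model could simply learn concentration. On a sensitive Q-TOF, one larva can supply as many quality-filtered features as ten.

Laboratories report mixed results on this, so compare tubes of one, two and ten larvae. Unless singles clearly lose coverage or compounds you need, proceed as follows.

1. Expose about 16 embryos per concentration in separate wells, with same-clutch vehicle controls.
2. Score and freeze survivors individually. Select 8–12 per condition, with and without edema.
3. Freeze-dry each, bead-mill in 500 µL of 80% isopropanol and centrifuge.
4. Pool only spare controls, making a reference at one larva equivalent. Filter features using blanks, repeat reference aliquots and a dilution series.
5. Divide intensities by the batch reference median, then by the same-clutch control median.

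Then try penalized logistic regression, testing on further clutches whether it beats concentration alone. Even good predictors may be consequences of the swelling.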